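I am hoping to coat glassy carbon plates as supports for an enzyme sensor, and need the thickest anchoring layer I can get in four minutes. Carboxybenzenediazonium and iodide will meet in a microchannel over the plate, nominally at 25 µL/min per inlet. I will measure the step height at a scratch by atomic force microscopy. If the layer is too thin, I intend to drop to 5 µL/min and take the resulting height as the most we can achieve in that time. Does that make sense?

A step height from such a run records what a short-lived species, made in the flowing liquid, has built at one spot, and longer residence need not make it larger. With nitrobenzenediazonium and iodide on graphite, several minutes of slow or very fast flow leave about 1 nm, while intermediate flow leaves about twice that mid-channel. Slow flow nearly catches up by an hour. Your salt and surface may or may not follow suit, so 5 µL/min cannot be taken as the ceiling.

Coat two plates each at 5, 25 and 100 µL/min per inlet, all for four minutes. Whether slow flow on graphite suffers from iodine destroying radicals, as seems plausible, or just packs the film more tightly, you would need these same six plates. Measure step height and hole coverage at one fixed position, on the centreline halfway along.

If no flow leads by more than the duplicates differ, decide on coverage and reagent use. If one does, use it, and try extending the run first should the layer still be too thin.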